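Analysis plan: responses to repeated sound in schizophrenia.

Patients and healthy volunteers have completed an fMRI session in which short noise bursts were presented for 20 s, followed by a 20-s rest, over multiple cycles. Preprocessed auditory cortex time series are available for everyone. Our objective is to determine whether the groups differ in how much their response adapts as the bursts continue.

**Rationale.** An early-versus-late contrast cannot settle this question. Every burst contributes a delayed negative signal, and the sum of these depresses the plateau. A group with smaller negative contributions will seem less adapted.

**Measures.** Signals will be expressed as percent change from −4 to 0 s, once baseline recovery is verified. We will compute transient (4–6 s), sustained (12–20 s) and offset (26–30 s) means, checking their placement on the pooled curve.

**Tests.** Groups will be compared on each mean and on sustained minus transient. The deciding analysis will compare sustained responses after matching participants on offset. The model sustained ~ group + transient + offset will accompany it.

**Decision rule.** We will favor altered adaptation only if the sustained difference persists and confidence intervals indicate comparable transients and offsets. Its disappearance will not rule adaptation out, as adjustment can absorb real effects.

**Caveats.** Because the accumulation account rests on sparse evidence, we will simulate our burst timing without adaptation, varying only undershoot depth, as a qualitative check. Offsets will not be treated as proof of inhibition.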